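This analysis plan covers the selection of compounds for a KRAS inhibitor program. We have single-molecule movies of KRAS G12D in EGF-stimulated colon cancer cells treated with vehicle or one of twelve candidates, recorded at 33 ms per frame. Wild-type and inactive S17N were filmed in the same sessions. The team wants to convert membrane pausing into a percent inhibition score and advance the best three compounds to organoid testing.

Pauses arise when KRAS binds something slow, whether an effector or an upstream activator. After EGF, SOS1 spends about twice as much of its time trapped as BRAF does. Inactive S17N grips SOS1, which probably explains why it can pause more than G12D. Using it to define full inhibition could reverse the scale and advance the worst compounds.

1. We will define the low reference with serum-starved or receptor-inhibited wild-type.
2. We will list each construct's partners and track SOS1 and BRAF under matching stimulation. Expected trapping is roughly Σ pᵢfᵢ, where pᵢ is the time share of each free or bound state and fᵢ is its trapped fraction.
3. We will use movies below one molecule/µm², taken before EGF and at matched times afterward.
4. Detection will start with tracks of at least ten frames, a 50 nm radius and a five-frame minimum residence, checked against localization precision. We will report event frequency, zone size and T, the trapped time divided by tracked time.
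5. Separately, molecules will count as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.
6. Provided vehicle clearly exceeds the reference, the provisional score will be 100 × (T_vehicle − T_compound)/(T_vehicle − T_reference).
7. Before rejecting a compound, we will measure GTP loading by pull-down and compare zone size distributions with those of both partners. Two-color imaging will test SOS1 association, using area-normalized pair distances against an inert membrane protein. High trapping with low loading and SOS1 colocalization suggests inactive KRAS held upstream, so that compound stays in contention.
8. We will choose three compounds using the score and loading together.

Support for upstream trapping is mixed across laboratories. We will check S17N in our own line and deplete SOS1 before attributing any pauses to it.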